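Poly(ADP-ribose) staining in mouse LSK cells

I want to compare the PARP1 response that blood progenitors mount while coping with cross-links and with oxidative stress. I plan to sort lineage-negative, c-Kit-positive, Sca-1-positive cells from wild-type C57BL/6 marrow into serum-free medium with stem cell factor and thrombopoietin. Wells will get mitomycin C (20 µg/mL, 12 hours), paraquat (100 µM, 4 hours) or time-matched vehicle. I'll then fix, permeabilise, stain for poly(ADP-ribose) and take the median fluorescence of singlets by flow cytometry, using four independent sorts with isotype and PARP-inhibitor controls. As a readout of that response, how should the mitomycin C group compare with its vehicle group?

The antibody reports polymer present at fixation, whatever triggered its synthesis. Repair-associated polymer turns over within minutes, so the signal at 12 hours reflects the cells' condition at that time.

That condition is the main concern. Mitomycin C at 20 µg/mL is about 60 µM, roughly a hundred times the concentrations that impair progenitor growth. Twelve hours should push many LSK cells into apoptosis. Apoptotic DNA breaks can provoke a burst of polymer, after which caspase cleavage of PARP1 and cell disintegration reduce it. Even with no repair response, staining could therefore rise or fall. A singlet gate retains dying cells, probably enough to shift the median, and PARP inhibition suppresses death-associated polymer too, so neither control resolves this.

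The mitomycin C group will probably show cell loss and a broad or split distribution. Its median may exceed vehicle, or fall below it if late apoptosis dominates, but neither result would measure coping with cross-links or compare meaningfully with four hours of paraquat. Titrate from roughly 0.01 to 0.5 µg/mL, sample at about 1, 4 and 12 hours, and measure polymer only in cells negative for a fixable dead-cell dye and cleaved caspase-3, using similarly survivable paraquat conditions.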